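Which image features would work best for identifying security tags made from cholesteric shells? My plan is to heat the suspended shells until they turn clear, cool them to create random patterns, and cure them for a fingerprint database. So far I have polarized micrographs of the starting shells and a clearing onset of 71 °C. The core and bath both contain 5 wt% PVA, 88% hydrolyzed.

Fan boundaries are reasonable candidates, but first you need shells that outlast the patterning. Yours may clear intact and then pop within seconds as cholesteric order returns. Replace the PVA in core and bath with a 98–99+% hydrolyzed grade at 5 wt%, dissolved at 90–95 °C. You will lose most or all focal conic patterning just below clearing, but cooling will still give irregular fans. This behavior is established for only one mixture family, so film a small batch through cooling and count survivors. Then choose features from those shells after curing.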